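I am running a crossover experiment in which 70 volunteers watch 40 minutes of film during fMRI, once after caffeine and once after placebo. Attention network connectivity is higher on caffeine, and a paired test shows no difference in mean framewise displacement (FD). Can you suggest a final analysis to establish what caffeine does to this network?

Caffeine could turn occasional shifts into constant jitter without changing mean FD, and pairing would not cancel that. For each session, compute FD features covering magnitude, spikiness, spectrum and Hurst persistence. Standardize them, extract about five principal components, and compare the scores between conditions. Covary their within-person differences when testing the connectivity change.

Five may not suit a crossover, so test whether feature differences still predict residual connectivity differences, using partial least squares with permutations, and add components until they do not. Report this beside the result adjusted for mean FD alone.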